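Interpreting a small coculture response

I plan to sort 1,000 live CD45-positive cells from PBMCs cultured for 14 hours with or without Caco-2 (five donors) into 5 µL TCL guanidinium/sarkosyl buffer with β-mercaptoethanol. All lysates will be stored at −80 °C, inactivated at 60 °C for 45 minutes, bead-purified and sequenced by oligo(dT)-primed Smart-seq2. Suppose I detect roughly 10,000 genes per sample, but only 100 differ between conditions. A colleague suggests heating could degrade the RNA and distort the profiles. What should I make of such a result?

Heat could damage this RNA through RNases or through chemical hydrolysis. Guanidinium, sarkosyl and β-mercaptoethanol keep RNases denatured, and warming does not revive them. Rapid hydrolysis needs alkaline conditions, appreciable divalent metal or much higher temperatures, so 45 minutes at 60 °C in this buffer should cause only slight nicking.

To hide a broad response, the damage would have to destroy much of the libraries' complexity. Oligo(dT)-primed Smart-seq2 depends on reasonably intact RNA, so damage on that scale would give poor cDNA yields and few detected genes. Roughly 10,000 genes from 1,000 PBMCs is a healthy figure. Heating is also an unlikely source of the 100 differences, because both conditions receive the same treatment, and any mild 3′ bias or loss of long transcripts largely cancels when each gene is compared within a donor.

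A limited response also makes biological sense. Fourteen hours with an epithelial line is a mild stimulus, and most leukocyte transcripts have little reason to change.

I would take the result at face value: Caco-2 coculture produces a modest, selective change in the CD45-positive population, with about 100 genes detectable at the power five donors provide. Keep the heating step, report the donor-paired fold changes with false discovery rate control, and examine which pathways those genes belong to.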